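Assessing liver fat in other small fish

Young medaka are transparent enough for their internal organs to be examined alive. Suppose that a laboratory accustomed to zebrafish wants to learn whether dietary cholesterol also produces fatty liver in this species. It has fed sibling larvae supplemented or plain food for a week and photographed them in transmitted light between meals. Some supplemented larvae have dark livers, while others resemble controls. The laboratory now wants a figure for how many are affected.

Before counting, establish how the answer depends on time since the last meal. In cholesterol-fed zebrafish larvae, the darkness produced by light-scattering lipid droplets becomes most consistent after about 48 hours without food. Scoring fed animals, or waiting only one day, overlooks something like a quarter to a third of responders. Extra cholesterol is no substitute for the wait. A clear liver between meals is therefore weak evidence that a medaka is unaffected.

The zebrafish timing is itself approximate, and it cannot be assumed to hold even for adult zebrafish. For another species, treat two days as a candidate to be tested.

1. Prepare matched diets with and without added cholesterol. The zebrafish regimen of 4% by weight, twice daily for about a week, provides a starting point.
2. Give a final meal, then place larvae from both diets in individual wells of clean water without food.
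3. Image each under anesthesia at 0, 24 and 48 hours, leaving illumination, exposure and white balance unchanged. Provided the animals remain in good condition, continue through the second day even if the first shows little change, since that is when most of the gain comes in zebrafish.
4. Classify every liver and calculate its mean gray value divided by the mean gray value of adjacent muscle. The ratio drops as opacity rises.
5. Inspect the equally fasted controls. Darkening in these animals suggests that starvation is contributing on its own.
6. Confirm fat in a sample with Oil Red O.
7. Use the interval that best distinguishes the diets for the main count. If none distinguishes them, rely on lipid staining.

There is no established advantage in going beyond 48 hours. Describe a result obtained after food withdrawal as fasting-associated steatosis, and give the duration. Opacity does not reveal which lipid is present or whether the tissue is inflamed or fibrotic.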